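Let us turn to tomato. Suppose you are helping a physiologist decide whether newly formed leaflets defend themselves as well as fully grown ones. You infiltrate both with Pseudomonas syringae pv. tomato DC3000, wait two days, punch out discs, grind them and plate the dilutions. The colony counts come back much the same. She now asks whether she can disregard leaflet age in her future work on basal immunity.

Put an existing coronatine-deficient mutant into the experiment, next to its wild-type parent, before you answer her. A colony count reflects both what the plant does to the bacterium and what the bacterium does to the plant. Coronatine stimulates jasmonate signaling, which opposes salicylic acid defense, even after you have bypassed the stomata. A better-defended leaflet may therefore lose its advantage.

That is the probable, though unproven, reason wild-type DC3000 can hide age differences in Arabidopsis. Laboratories disagree even there, and virulent strains do not always mask age effects, so you must check in tomato.

Infiltrate both strains at the same low dose, taking both ages from the same plants. Confirm equal delivery, count at 48 hours, and do the experiment three times. For each strain, estimate young minus mature mean log₁₀ CFU/cm² with a confidence interval, then test whether those gaps differ.

If only the mutant grows better in young leaflets, age matters for basal immunity. Had she asked about susceptibility to DC3000 itself, your original counts would have served.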